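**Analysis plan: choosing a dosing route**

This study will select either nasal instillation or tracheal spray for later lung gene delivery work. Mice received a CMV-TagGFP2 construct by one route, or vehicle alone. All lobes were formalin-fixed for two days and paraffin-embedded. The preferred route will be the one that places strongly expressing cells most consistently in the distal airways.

Routes will first be compared using native fluorescence, because abundant TagGFP2 can withstand this processing, whereas immunostaining takes longer and its heating step may abolish the signal. Sections will be dewaxed, rehydrated, DAPI-mounted and imaged by widefield microscopy, with identical settings for vehicle controls.

Because retention is not assured and differs across laboratories, we will verify it against an immunostained adjacent section from a known expressing sample. Weak, blank or equivocal lobes will also have adjacent sections stained before either route is judged to have missed the distal airways.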